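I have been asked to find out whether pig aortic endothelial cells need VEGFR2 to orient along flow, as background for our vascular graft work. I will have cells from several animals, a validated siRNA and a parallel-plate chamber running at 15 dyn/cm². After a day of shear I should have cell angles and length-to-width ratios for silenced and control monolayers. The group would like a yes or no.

Normally I would run one comparison in whichever base we culture in, but a negative might then hold only for that medium. In HUVECs, VEGFR2 silencing suppresses alignment and elongation in M199 and leaves both intact in EBM-2. That isn't established for pig aortic cells, so I need to check mine.

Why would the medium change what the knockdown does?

The basal formulation is responsible, since matching serum and dropping growth supplements does not remove the difference. The ingredient and mechanism are unknown. Downstream signalling might differ, or cells might need VEGFR2 to tolerate the move into M199, but both ideas are conjecture.

For each animal I need four groups: control and silenced cells in each medium, all with 2% fetal bovine serum and 1% penicillin/streptomycin, sheared identically for 24 hours. I'll verify depletion and continuous monolayers in both, then test whether the siRNA effect changes with medium.

If it does, I'll report that and continue where it shows. Otherwise I'll give my yes or no for these two media at this shear.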